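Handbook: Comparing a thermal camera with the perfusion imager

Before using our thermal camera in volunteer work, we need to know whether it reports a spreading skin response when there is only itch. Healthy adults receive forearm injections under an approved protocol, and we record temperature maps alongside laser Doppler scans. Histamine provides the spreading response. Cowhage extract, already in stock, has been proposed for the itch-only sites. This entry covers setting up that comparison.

1. Choose β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) for the itch-only injections. Cowhage stays nearly flare-free only on spicules. Injecting it enlarges the response about tenfold, seemingly through deeper mechano-insensitive C-fibres, so a camera detecting real flare would appear faulty.

2. Use sterile synthetic interstitial fluid at pH 7.4, and keep to these concentrations, because spicule-loading recipes are far stronger. Slight local erythema from BAM8-22 is tolerable.

3. Deliver 50 µL intracutaneously per site, at least 10 minutes apart. Include vehicle to reveal the needle's own effect.

4. Image with both instruments at baseline, 1.5 and 3.5 minutes. Gather 0–10 itch and pain scores every 10 seconds for 6 minutes to confirm the sensation.

5. Multiply Doppler pixels exceeding baseline noise by pixel area, keeping the larger result. Check a provisional 1 cm² limit against vehicle and histamine, and do not assume it transfers to temperature maps.

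6. Pilot first, since supporting data are few. Review sites with spreading flare or peak itch below 1 before judging the camera.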